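Tethered biotin is meant to load nanoparticles with the protein streptavidin. From my reading, it works poorly when a few tethers stand no taller than a dense polymer coat, probably because the coat engulfs them. Shortening the coat improves loading. Evidently even an excellent binder needs a clear approach.

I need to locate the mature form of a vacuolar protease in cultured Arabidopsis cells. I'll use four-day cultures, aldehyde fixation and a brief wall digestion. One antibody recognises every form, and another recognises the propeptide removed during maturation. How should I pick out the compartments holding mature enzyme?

My only sign of maturity would be a probe not binding, and crowding around a site can produce that as readily as its removal. The propeptide is my biotin, and a fold or partner could be the coat. If so, I'd place maturation too early along the transport route.

That's only a suspicion in plants, but the mammalian phosphatase TRAP shows total-positive, precursor-negative vesicles in cells without detectable cleaved protein. I can't redesign the surroundings as a particle chemist would. Instead I'll seek cells showing only precursor on a reducing blot, and stain and image three independent cultures exactly like mine. If their stains agree while mine differ, I'll confirm by blotting isolated compartments. If theirs also differ, or no such cells exist, I won't name the form.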